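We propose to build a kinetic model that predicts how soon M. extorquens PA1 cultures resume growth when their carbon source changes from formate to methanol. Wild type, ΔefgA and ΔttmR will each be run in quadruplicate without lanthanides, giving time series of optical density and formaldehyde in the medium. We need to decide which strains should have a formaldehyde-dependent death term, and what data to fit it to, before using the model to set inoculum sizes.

**Choice of inputs.** Death terms will rest on internal formaldehyde and viability, measured across the lag in parallel with wild type. Both mutants lag with severalfold excess formaldehyde in the medium, but only ΔefgA has a raised internal peak, about double, and loses viability. Fitting to the medium would assign ΔttmR deaths that don't occur and carry that error into the inoculum predictions.

**Sampling.** All cultures will start directly from formate at an OD600 of 0.2. At transfer and at intervals until growth resumes, we will plate for colonies, count total cells, and pellet 5 mL at 16,000 × g, retaining the supernatant.

**Extraction and assay.** Pellets will be taken up in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. They will receive five 1-minute rounds of bead-beating, each followed by 2 minutes on ice, and a clearing spin. We will react 50 µL of each lysate or supernatant with 50 µL of 34 mM Purpald for 20 minutes, add 33 mM periodate, and measure absorbance at 550 nm against standards processed alike.

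**Calculation.** Internal concentration will equal lysate concentration × resuspension volume ÷ total cell volume, where total cell volume is the number of cells pelleted times their mean volume. One spiked lysate will verify recovery. Carryover, estimated as residual medium volume × external concentration, will be subtracted from the amount in each lysate.

**Model assignment.** A strain with an elevated pool and declining counts, as expected for ΔefgA, will receive a death term driven by internal concentration, toxicity being the likely cause. It will also keep a separate delay parameter, since death accounts for only some of the apparent lag. A strain with a normal pool and steady counts, as expected for ΔttmR, will be fitted with a release term and an empirical delay, and no formaldehyde death term.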